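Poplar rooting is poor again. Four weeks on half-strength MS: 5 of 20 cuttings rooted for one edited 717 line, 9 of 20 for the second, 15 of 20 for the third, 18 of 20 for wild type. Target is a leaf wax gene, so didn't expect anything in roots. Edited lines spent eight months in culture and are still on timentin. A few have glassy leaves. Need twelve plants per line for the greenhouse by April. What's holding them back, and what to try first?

Most likely it's shoot condition after eight months in culture. Glassy leaves mean hyperhydricity, which is encouraged by prolonged cytokinin exposure and humid vessels, and those shoots root badly. Timentin is a weaker suspect, since poplar usually roots on it. Third is a lasting line effect, either somaclonal variation or the edit itself, as a defective cuticle could affect shoot health. With the third line close to wild type, I wouldn't blame the gene unless that line turns out to be incompletely edited.

First, move the healthiest nonglassy tips to hormone-free half-strength MS with 2% sucrose and 0.8% agar, in vented vessels with four or five shoots each. Give them three to four weeks, then take 2 to 3 cm tips from the new growth. Root half on the same medium and half with 0.1 mg/L IBA. Roots should show in about two weeks.

During that first passage, leave timentin out of a few vessels per line, keeping backups on it in case Agrobacterium returns, and put some wild type on it. If rooting tracks the antibiotic, drop it for clean lines. If new growth roots well either way, shoot condition was the problem. If healthy shoots of one line still fail, suspect the line and bring in another independent event if you have one.

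For stubborn shoots, try a week on 0.5 to 1 mg/L IBA followed by hormone-free medium, or dip them in 0.1% IBA powder and root in peat and perlite under a dome.

For April, aim for 16 to 18 rooted plants per line by early March. The 5, 9 and 15 already rooted are your best stock, so take their tips and nodes now and let the bases resprout. One or two rounds should cover even the worst line. Propagate wild type alongside so that ages match, and wean everything over two to three weeks, because wax mutants may dry out unusually fast.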